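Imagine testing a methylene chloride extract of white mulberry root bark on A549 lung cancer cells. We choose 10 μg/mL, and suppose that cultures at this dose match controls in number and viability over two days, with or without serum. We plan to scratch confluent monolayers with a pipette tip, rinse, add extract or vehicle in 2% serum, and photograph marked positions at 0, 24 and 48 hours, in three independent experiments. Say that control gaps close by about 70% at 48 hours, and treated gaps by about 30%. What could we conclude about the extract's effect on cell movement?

Let's list what can fill a scratch: cells can crawl and spread into it, or division can supply more of them. Our treated gaps close by 30% against 70% in controls, so we need to account for 40 percentage points.

Could the extract simply be slowing division? That is a fair concern, because A549 cells can double about once a day in full serum and won't stop completely in 2%. But to explain more than half the closure disappearing, the extract would have to suppress growth substantially, and we would expect fewer cells after two days. We have matching numbers at this dose over the same period, both with and without serum, so a large effect appearing only at 2% is unlikely. Low serum and confluence also limit division. Proliferation may help close both sets of gaps, but it is a poor explanation for the difference between them.

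Could treated cells be dying or detaching, leaving the gap open? Matching viability and numbers argue against that as well. Cells injured by the tip are present in both groups, and we rinse before adding either extract or vehicle. We would need considerable extra loss confined to the treated wound edges, which nothing here suggests and which should show in our photographs.

We can therefore conclude that the extract at 10 μg/mL inhibits A549 cell migration in this scratch assay, at a dose that doesn't measurably affect growth or survival. Closure at 48 hours is about 43% of the control value, a reduction of roughly 57%. We don't need a division blocker to support that reading. The result describes movement of a cell sheet across a surface, so it doesn't yet identify the active compound or mechanism, or establish an effect on invasion or metastasis.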